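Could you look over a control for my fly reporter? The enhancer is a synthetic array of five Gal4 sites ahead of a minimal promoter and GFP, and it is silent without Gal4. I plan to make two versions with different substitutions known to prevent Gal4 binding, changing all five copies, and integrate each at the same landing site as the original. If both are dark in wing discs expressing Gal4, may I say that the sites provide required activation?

Yes. Regional deletions matter in natural enhancers, where substitutions can silence a reporter even though the remaining sequence works with that region gone. Your array consists only of Gal4 sites and is already off without Gal4, so its dependence on that input is established with the DNA intact.

Cross all three reporters to the same driver, include larvae without the driver, and image the discs at identical settings. Compare background-subtracted fluorescence. If the original is bright and both mutants match the driverless controls, report that activation requires Gal4 binding at those sites.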